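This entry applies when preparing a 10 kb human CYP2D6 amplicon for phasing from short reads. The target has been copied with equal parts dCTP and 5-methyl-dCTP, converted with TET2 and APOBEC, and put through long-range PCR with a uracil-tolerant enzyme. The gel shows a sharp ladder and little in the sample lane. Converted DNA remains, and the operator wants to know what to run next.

Check the PCR nucleotides first. Standard dNTPs can fail on long converted templates that amplify well when 5-methyl-dCTP is also present at this stage. Repeat with 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM of each remaining dNTP, after confirming that the enzyme incorporates it. Base pairing is unchanged, which preserves the mutation pattern. Do not count on a lower extension temperature as a substitute. Because this fix has limited support, include the original mix as a control. If the band stays faint, vary the methylated proportion before adjusting extension.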